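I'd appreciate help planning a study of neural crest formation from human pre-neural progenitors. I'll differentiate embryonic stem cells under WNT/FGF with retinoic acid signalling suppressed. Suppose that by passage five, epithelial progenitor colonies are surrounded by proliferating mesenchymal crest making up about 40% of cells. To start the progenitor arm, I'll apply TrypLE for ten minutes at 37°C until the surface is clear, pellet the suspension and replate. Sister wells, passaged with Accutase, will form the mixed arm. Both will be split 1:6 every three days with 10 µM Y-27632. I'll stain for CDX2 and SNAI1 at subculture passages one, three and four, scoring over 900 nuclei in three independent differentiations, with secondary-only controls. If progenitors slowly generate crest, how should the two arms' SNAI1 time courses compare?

Let's draw what goes into each arm on day zero. The comparison assumes that one starts with nearly pure progenitors and the other with about 40% crest. The only step that could create that difference is the TrypLE treatment, and we are running it until the surface is clear, then pelleting everything. That collects the epithelial colonies and the surrounding crest together, just as Accutase does. Separation by detachment requires stopping while one population is still attached and keeping the fractions apart.

Could replating rescue the enrichment? To get from 40% crest down to even 5%, we would need progenitors to survive or attach about thirteen times better than crest, specifically after TrypLE. Both enzymes are gentle and both arms receive Y-27632, so a difference that large is implausible.

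Now we ask whether the carried-over crest cancels out. It is present in both arms, but it also proliferates, so a rising SNAI1 fraction could reflect either conversion or faster crest growth. Even after good enrichment, 2% crest with a 1.5-fold advantage per passage would reach roughly 9% after four passages. Here we start with twenty times that contamination, and staining cannot tell us where a positive cell came from.

We should therefore expect the two time courses to nearly overlap, both around 40% or somewhat higher at passage one, and drifting together afterwards, upwards if conversion adds crest and growth rates are similar. We won't see a progenitor arm starting near zero and catching up. To get that comparison, we should use a brief, microscope-monitored digestion to lift and discard the looser crest, rinse, and then harvest the remaining colonies, or pick colonies manually. We should check CDX2 and SNAI1 immediately after replating, and use lineage labelling or verified single-progenitor clones to distinguish new crest from expanding leftovers.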